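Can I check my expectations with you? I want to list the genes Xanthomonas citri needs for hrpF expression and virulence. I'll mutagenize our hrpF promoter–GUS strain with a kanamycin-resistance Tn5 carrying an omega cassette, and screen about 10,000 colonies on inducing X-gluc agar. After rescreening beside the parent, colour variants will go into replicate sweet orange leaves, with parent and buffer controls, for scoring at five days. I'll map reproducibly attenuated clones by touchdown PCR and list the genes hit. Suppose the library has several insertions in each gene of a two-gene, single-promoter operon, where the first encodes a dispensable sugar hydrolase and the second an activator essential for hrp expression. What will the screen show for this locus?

Insertions in the second gene are straightforward: they remove the activator, so the hrpF reporter stays off and the bacteria fail to cause canker. For the first gene, losing the hydrolase should do nothing by itself. But the omega cassette carries transcription terminators that work in either orientation, and the activator depends on the single promoter upstream of the hydrolase. An insertion there therefore cuts off activator expression too.

Rescreening and replicate leaves will confirm that phenotype, and touchdown PCR will correctly place the insertion in the hydrolase gene. Several independent hits will make it look more convincing, although all share the same polar effect. To separate the two genes, you'd need an in-frame hydrolase deletion, which should behave like the parent, or the activator supplied on a plasmid, which should rescue the upstream insertions.

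So the screen will give white or pale, attenuated mutants in both genes, and both will land on your list, even though only the activator is required.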